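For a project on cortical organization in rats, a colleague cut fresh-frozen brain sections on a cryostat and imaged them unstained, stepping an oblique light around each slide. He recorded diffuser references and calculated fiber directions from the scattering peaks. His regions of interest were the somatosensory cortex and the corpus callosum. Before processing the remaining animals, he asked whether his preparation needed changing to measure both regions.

He should carry on with the same preparation. Gray matter signal becomes a concern when paraffin sections are dewaxed in xylene, which leaves them nearly transparent and is the reason to scan such material while still in wax. His sections are fresh-frozen, so they have undergone neither embedding nor dewaxing, and they work without paraffin. He can process the remaining brains identically, keeping exposure fixed across angles and making the ordinary checks for clear peak pairs and cortical directions that agree between adjacent sections.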